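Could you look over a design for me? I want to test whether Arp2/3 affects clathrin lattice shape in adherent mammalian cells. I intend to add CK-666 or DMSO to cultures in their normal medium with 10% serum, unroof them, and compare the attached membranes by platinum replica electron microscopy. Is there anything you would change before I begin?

Change the medium first. At 2–10% serum, branched actin remains plentiful under CK-666, so you would probably underestimate its contribution. Switch to 0.1% serum for around 18 hours and stay there during a 4-hour exposure to 200 µM drug. Put your DMSO comparison through the identical schedule, because serum withdrawal itself increases flat lattices.

Then let the micrographs show whether inhibition succeeded. Record how often lattices contact branched networks in each group. Controls should retain them, and most treated lattices should have none. Should networks remain frequent, finding no shape change does not rule out Arp2/3.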